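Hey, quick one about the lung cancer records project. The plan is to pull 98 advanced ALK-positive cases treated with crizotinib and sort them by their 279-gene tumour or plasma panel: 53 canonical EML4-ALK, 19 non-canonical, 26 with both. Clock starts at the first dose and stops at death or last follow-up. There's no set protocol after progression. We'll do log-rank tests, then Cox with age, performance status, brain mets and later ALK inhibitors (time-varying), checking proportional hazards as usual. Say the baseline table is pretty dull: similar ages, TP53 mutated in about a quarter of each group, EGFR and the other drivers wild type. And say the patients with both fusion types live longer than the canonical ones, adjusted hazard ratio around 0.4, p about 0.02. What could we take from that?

The fusion label begins as tumour DNA, passes through a biopsy or plasma sample, and ends as a set of detected junctions. Weak junctions can be lost along the way, and detected ones need not be expressed, so "both" describes a panel result. Specimens taken long after the first dose could also build guaranteed survival time into a group. That would require substantially uneven late sampling, which nothing here indicates and collection dates can readily check.

Between first dose and death, another driver could route one group towards additional effective drugs. To produce a hazard ratio of 0.4, that advantage would have to reach a sizeable share of the 26 patients. With EGFR and the other drivers wild type and TP53 balanced, this explanation has little to work with. The more relevant route, later ALK inhibitors, is already modelled as time-varying, which avoids crediting those drugs with survival before they began.

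The result would support an association between carrying both fusion types and longer overall survival in this crizotinib-treated cohort, after the stated adjustments. The estimated death hazard is about 60% lower, with a rough 95% interval of 0.2 to 0.9. That merits independent validation, although it does not establish causation or greater crizotinib sensitivity specifically.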